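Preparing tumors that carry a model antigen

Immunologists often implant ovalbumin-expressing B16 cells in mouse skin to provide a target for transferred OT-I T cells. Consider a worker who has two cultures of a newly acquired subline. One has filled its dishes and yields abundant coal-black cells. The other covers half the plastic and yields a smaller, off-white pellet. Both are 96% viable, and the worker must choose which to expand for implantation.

The off-white culture is the better starting point, although beginners often suspect that it has lost its melanoma character. In B16F10, deep pigmentation accompanies crowding, branching cell shapes, and reduced tumor formation. The probable explanation is differentiation, to which dye exclusion is blind. Equal viabilities therefore do not make two cultures equivalent.

Expand the sparse culture, provided it has never been overgrown, and always subculture before 80% confluence. Density matters at every passage, so meet a large demand with additional vessels. Record pellet shade whenever the cells are centrifuged. For ordinary B16F10, gray through white is acceptable, whereas black calls for a fresh thaw.

A new subline needs its own reference, because pigment varies with both stock and medium, and the color criterion rests on one laboratory's experience. Maintain a low-density dish as the standard for comparison. During initial implantations, note each batch's shade alongside tumor diameters on days 4 and 12. If darker batches grow worse, adopt color as grounds for rejection, and do not let a good viability score overrule it.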